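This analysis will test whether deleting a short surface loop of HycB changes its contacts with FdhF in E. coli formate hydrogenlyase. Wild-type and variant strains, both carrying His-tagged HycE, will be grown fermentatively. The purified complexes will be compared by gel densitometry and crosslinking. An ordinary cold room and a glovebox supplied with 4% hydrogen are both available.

Both complexes will be lysed, purified and crosslinked in air. Under hydrogen, even wild type would stay active yet lose almost all FdhF, hiding any effect of the deletion. Our main measure will be the ratio of co-eluting FdhF to HycE, with band identity verified by mass spectrometry. Since support for this choice is narrow, we will first confirm partial retention in wild type in our HEPES crosslinking buffer. Low hydrogenase activity will not disqualify samples, because air is expected to damage the [NiFe] site. Conclusions will apply to air-exposed complexes.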